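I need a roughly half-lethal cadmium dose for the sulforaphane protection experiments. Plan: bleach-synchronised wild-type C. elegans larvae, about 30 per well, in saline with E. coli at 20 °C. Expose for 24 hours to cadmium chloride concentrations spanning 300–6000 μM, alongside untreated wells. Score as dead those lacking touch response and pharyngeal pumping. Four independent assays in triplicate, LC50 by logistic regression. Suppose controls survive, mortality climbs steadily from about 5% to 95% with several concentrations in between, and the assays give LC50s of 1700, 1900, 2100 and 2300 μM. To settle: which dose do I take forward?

The four LC50s average 2000 μM, with a standard deviation of about 260 μM. Treating each independent assay as one replicate gives a 95% confidence interval of roughly 1600–2400 μM. That is reasonable agreement for a whole-animal lethality assay, and since the controls survive, there is no background mortality to correct for.

Could the number be a product of choosing a logistic curve? A probit or Weibull model assumes a different shape, which would matter if I were estimating an LC1 or LC99, extrapolating beyond the tested range, or bridging a jump from almost no deaths to almost complete killing. Here, mortality rises steadily from about 5% to 95%, with several concentrations in between. The observations themselves locate the halfway point, and any curve that fits them must cross 50% in nearly the same place. I would expect a different model to shift the estimate by roughly a few percent, while individual assays already lie up to 15% either side of the mean. Model choice will not change the dose I pick.

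Nor does the protection experiment need exactly 50% mortality. It needs enough deaths for rescue to be visible and enough survivors to reveal any worsening. With the response spread over a twentyfold concentration range, a batch whose LC50 is 1700 or 2300 μM should still show roughly 40–60% mortality at 2000 μM. That leaves ample room in both directions, and each sulforaphane group will be compared with cadmium-plus-vehicle wells from its own batch.

I will take forward 2000 μM (2 mM) cadmium chloride for 24 hours, keeping the larval stage at exposure, saline, food, temperature and scoring the same.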